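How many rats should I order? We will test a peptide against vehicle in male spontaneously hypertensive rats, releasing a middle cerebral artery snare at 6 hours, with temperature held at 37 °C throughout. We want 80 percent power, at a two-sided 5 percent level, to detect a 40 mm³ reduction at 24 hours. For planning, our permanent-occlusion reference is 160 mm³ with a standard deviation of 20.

Many would worry that the peptide might protect simply by cooling the animals, but your temperature control deals with that.

What concerns me is that the planning figures describe an insult that is never lifted, while the experiment lifts it late. Lifting an insult can start a second injury, with its own size and variability, so figures gathered without it may describe neither the mean nor the scatter.

Here that second injury would come from returning blood. Your standard deviation suggests just five rats per group, which could leave you badly underpowered. A peptide that worked as hoped might also leave infarcts above 160 mm³ and look harmful beside your reference.

The permanent volume is no upper limit in this model. Although release at 2 to 4 hours matches it, release at 6 hours can reach about 1.5 times as much, or 240 mm³ for you. This rests on thin evidence and results elsewhere are mixed, so first pilot 6-hour release beside permanent occlusion.

For budgeting, take a standard deviation of 40 to 45 mm³. Each group needs about 16 × (SD / difference)² + 1 animals, which gives 17 to 22 before exclusions. Allow that many for both peptide and vehicle, add a permanent group, and update the numbers from the pilot. Judge the peptide against vehicle animals reopened at the same hour.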